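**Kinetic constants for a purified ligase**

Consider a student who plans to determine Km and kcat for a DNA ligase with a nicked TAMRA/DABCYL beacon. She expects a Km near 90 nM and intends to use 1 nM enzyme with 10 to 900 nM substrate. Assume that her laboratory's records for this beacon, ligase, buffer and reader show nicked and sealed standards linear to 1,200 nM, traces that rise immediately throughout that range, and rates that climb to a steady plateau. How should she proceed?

The conventional design extends the substrate series to about ten times Km and fits every point, which can mislead when the substrate is a molecular beacon. In some such assays, fluorescence lags and apparent rates decline from around 300 nM, although ligation measured by gel is uninhibited. Including those points lowers both fitted constants.

Here, the laboratory's records settle the matter. The same reagents and instrument give linear standards, prompt traces and a stable plateau beyond her highest planned concentration. The conventional design is therefore appropriate, and she needs neither a shortened series nor a gel comparison.

Because the nicked beacon has appreciable fluorescence of its own, she converts each trace to a rate using both standards:

v = initial fluorescence slope / (sealed calibration slope − nicked calibration slope)

With calibration slopes in fluorescence per nM and time in seconds, v is in nM per second. Her top concentration should reach about 90% of Vmax and so define the plateau well. She should fit the entire 10 to 900 nM series to v = Vmax[S]/(Km + [S]) and divide Vmax by the enzyme concentration to obtain kcat.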